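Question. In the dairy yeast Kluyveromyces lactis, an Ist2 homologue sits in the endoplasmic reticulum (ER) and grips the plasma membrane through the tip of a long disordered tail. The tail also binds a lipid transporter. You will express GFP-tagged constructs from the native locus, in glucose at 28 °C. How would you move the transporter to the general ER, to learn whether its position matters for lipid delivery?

Model answer. Overexpression is the usual worry, but the native locus makes it an unlikely problem. More important is that the obvious move, cutting off the tip, assumes that this part has only one job.

Parts often serve several functions, so the one you meant to remove gets blamed for the whole loss. Deleting the residue after a phosphoserine can seem to abolish binding to 14-3-3 proteins in cells, partly because it also hinders the phosphorylation that binding requires.

Here the tip may also keep the tail well behaved. Failed delivery would then be blamed on the transporter's position when its scaffold was defective.

In baker's yeast, tagged Ist2 lacking residues 878–946 can mislocalize and appear to aggregate, even from its own promoter. A substitute plasma membrane anchor rescues it, so the tail seems to need both ends held. Laboratories' results are mixed, and for this homologue it is only a suspicion.

I would map the region matching Ist2's Osh6-binding residues, 704–761, and graft it onto a well-behaved ER protein with a spacer of about 40 residues. This design is untested, so I would pilot several versions beside the truncation and full-length protein. Before measuring delivery, I would require overlap with an ER marker, including the nuclear ring, and recruitment of the transporter.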